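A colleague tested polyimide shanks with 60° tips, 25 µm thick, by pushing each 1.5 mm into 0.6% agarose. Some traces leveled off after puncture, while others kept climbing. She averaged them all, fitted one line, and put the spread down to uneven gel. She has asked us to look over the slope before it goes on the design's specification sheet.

The average may blend two different events. This geometry can either cut a straight crack at almost steady force or form conical cracks and squash the gel ahead, steepening the slope by tens of times or more. The mean would then represent neither.

She should refit each trace, dividing its post-puncture slope by its pre-puncture slope. A ratio under roughly 0.3 points to straight cracking in insertions this short. A larger ratio does not establish cones, because drag on the shank raises it as well.

The essential addition is to repeat the insertions on camera, with DiI at 2 mg/mL in ethanol to mark the cracks. Branching stain, appearing seconds late, and a tip lagging well behind the stage identify the conical mode. She should keep recording during retraction, since a strong pull suggests friction or adhesion.

The sheet should then give each mode's slope and frequency, listing midway switches separately. Findings differ among laboratories, so her own footage must confirm whether this tip really does both.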